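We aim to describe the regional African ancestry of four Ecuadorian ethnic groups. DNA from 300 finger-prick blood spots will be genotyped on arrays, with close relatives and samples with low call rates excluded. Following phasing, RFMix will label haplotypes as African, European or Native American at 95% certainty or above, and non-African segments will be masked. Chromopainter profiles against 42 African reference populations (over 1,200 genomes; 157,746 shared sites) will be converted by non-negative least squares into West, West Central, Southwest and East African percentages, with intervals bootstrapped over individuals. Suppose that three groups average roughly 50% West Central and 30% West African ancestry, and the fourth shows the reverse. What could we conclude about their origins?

The percentages will describe the African portion of each group's genomes, expressed as similarity to present-day reference populations. Related references can substitute for one another in the fit, and bootstrapping individuals will not capture that error. The question is whether such substitution could create the contrast.

Confusion should be greatest between closely related Bantu-speaking populations, such as those of West Central and Southwest Africa. West and West Central sources are more readily distinguished with about 158,000 sites, over 1,200 reference genomes and averages across dozens of people per group. Swaps within a region disappear when its populations are summed. All four groups also pass through the same masking and reference panel, so leakage between regions would tend to shift them together or narrow their differences. It could alter the exact percentages, but is very unlikely to produce opposing 20-point shifts in just one group.

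With bootstrap intervals that separate the groups, we would conclude that all four have ancestry from several African regions, in different proportions. Three draw about half of their African ancestry from populations related to today's West Central Africans and about 30% from West African sources. The fourth draws about half from West African and 30% from West Central sources, indicating that its African ancestors came from a distinct, more heavily West African mix of populations.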